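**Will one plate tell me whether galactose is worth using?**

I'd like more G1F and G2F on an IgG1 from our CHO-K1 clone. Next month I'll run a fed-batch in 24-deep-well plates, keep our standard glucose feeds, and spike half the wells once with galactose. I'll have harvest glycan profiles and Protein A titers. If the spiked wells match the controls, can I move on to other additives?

Matching profiles can arise even in responsive cells, because galactose can do little as a spike over full glucose yet work when substituted for much of that glucose. Nobody knows whether ratio, dose or timing is responsible. Results differ between labs, so check your clone with replicated wells of glucose alone, your spike and substitution. For substitution, supply 83.3% of each usual glucose dose as galactose and the remainder as glucose, and also test twofold lower fractions. Compare titers along with glycans. Move on only if both regimens fail.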